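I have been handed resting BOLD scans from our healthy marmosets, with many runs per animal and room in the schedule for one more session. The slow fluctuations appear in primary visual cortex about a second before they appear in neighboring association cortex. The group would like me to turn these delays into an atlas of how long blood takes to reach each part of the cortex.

The usual approach reads delay as travel time, but that ignores how quickly local vessels respond. In humans, arterial arrival differs by only about half a second, while response timing varies by seconds. My delay most likely reflects a slower local hemodynamic response, so even a simultaneous trigger could produce it.

Findings are mixed between labs, and marmosets may differ, so I need to check. I will filter to 0.01–0.1 Hz, upsample to 0.2 seconds, and find each voxel's best-correlating shift against the gray matter mean within ±6 seconds. I will keep peaks above about 0.3, checking that cutoff against an autocorrelation-adjusted null.

The spare session matters most. I will show a wide-field reversing checkerboard, 6 seconds on and 24 off, and map lags against the activated region's mean. Then I will center both maps, correlate shared voxels, and test the Fisher-transformed correlations across runs. Agreement would show that the pattern needs no traveling trigger.

Global signal regression cannot be expected to remove it, because network signals carry similar delays. For now, I cannot label this an arrival atlas.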